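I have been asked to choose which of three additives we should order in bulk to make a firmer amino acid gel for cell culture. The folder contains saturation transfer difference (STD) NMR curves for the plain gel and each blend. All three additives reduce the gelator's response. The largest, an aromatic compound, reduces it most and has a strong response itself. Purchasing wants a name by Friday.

I cannot rank firmness from these drops. Fibres can accommodate extra molecules, so my apparent worst displacer might be reinforcing them, despite its size and exchange.

I need each gelator solid fraction, 1 − visible/total, from fully relaxed proton spectra with a coaxial standard, after intensities level off. The control must match in gelator concentration. I also need carbon-13 cross-polarisation magic angle spinning spectra of undried gels. I will shortlist blends showing broad additive peaks and more solid gelator. Incorporation never guarantees firmness, so I will measure their moduli before ordering.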